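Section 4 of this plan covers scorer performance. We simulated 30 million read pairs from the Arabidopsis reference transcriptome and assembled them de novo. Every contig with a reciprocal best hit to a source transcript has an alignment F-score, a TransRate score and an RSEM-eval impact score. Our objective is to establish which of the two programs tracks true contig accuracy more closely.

Two sets of Spearman correlations will appear side by side, with contig counts. One will use every matched contig. The other will exclude, for both programs, any contig with TransRate's minimum score or a nonpositive impact score. A single set could mislead, because a correct contig nested inside a longer one can lose its reads and score at the floor, while the F-score ignores redundancy. Enough such rows can reverse which program leads. We will declare a winner only if both sets agree, and otherwise conclude that the ranking depends on bottom-scored contigs.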